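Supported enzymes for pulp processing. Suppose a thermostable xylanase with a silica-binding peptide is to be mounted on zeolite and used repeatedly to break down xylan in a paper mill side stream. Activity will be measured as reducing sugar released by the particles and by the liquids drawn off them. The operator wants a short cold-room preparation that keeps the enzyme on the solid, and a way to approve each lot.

Crosslink with 10% (v/v) glutaraldehyde for 1.5 hours at 4 °C in pH 6 phosphate, then wash. This stops detectable elution of such a xylanase. Dilute reagent is a poor starting point, since 0.5% leaves about half of a similarly tagged β-glucosidase removable. Buffer rinses cannot expose weak crosslinking, because the peptide survives them alone. Instead, extract a sample three times with 100 µL of 1 M betaine, pH 6, for five minutes each at room temperature. Assay solids and extracts, and approve the lot when it retains enzyme that an uncrosslinked control releases.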